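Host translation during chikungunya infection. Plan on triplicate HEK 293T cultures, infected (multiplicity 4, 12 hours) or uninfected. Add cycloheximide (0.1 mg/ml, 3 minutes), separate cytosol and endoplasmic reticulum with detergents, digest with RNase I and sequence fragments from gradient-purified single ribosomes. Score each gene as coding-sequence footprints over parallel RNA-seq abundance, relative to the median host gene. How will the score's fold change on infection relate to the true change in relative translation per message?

Footprints per message measure ribosome density, which reflects both how often ribosomes initiate and how long they take to finish. A stalled ribosome leaves a footprint too, so infection could in principle raise density without raising output. However, a general slowing of elongation would affect the median gene as well and largely cancel in this score. The brief cycloheximide treatment is also shared by both groups.

To mislead, stalling would have to be specific to infection, selective for certain messages, and heavy enough to supply much of their signal. A typical coding sequence spans several hundred codons, so even a tenfold longer pause at one of 400 codons adds only about 2% to the total. Doubling the count would take a severe block, visible as a pile-up in the coverage, and nothing here points to that.

The score's fold change should therefore track the true change in relative translation per message approximately one for one. A twofold rise means roughly twice the translation relative to the median host gene, even if host translation falls overall.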